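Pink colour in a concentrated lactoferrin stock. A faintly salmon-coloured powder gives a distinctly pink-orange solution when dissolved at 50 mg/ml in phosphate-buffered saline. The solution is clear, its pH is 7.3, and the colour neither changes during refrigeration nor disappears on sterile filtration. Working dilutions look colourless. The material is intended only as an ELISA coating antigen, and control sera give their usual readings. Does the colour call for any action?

No action is needed. Lactoferrin is naturally salmon pink because its bound ferric iron absorbs light at around 465 nm. The colour is obvious at 50 mg/ml and invisible at typical coating concentrations of 1 to 10 µg/ml. It passes through a sterile filter because it belongs to the dissolved protein.

A clear solution and normal control readings support continued use. For long-term storage, freeze small aliquots at −20 °C or below to avoid repeated thawing. A future lot may be paler or darker because iron saturation varies, and the usual side-by-side check with control sera is enough when changing over.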